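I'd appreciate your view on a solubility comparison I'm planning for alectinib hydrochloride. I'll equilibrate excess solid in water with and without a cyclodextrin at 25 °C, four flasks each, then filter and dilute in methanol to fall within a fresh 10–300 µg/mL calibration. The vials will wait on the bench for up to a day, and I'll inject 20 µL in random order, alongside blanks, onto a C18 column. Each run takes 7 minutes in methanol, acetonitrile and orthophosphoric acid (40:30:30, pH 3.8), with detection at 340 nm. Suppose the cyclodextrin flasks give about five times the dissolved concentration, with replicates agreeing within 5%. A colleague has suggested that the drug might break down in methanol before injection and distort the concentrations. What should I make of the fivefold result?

If the fivefold figure proved wrong despite clean blanks and tight replicates, the cause would have to be a consistent loss affecting one set of flasks more than the other. Breakdown in methanol could escape those checks, but creating the whole difference would require about 80% loss from the water samples, with cyclodextrin protecting the rest. Alectinib has no ester or similarly labile group for methanol to attack at room temperature, and methanol weakens cyclodextrin binding, so both sets should age alike. Ongoing decay would also scatter randomly ordered injections, which fits poorly with 5% agreement.

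Filtration is the other unseen step. A membrane can adsorb a hydrophobic drug, taking proportionally more from the dilute water samples. That could inflate the ratio somewhat, but is unlikely to produce fivefold if you discard the first few millilitres. Comparing one filtrate with a centrifuged supernatant would check it.

I would read the result as a real, roughly fivefold increase in apparent solubility at that cyclodextrin concentration and 25 °C. Report both concentrations and the final pH, since this is the salt of a weak base. Reinjecting an early vial at the end should satisfy your colleague, and I would expect essentially the same peak area.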